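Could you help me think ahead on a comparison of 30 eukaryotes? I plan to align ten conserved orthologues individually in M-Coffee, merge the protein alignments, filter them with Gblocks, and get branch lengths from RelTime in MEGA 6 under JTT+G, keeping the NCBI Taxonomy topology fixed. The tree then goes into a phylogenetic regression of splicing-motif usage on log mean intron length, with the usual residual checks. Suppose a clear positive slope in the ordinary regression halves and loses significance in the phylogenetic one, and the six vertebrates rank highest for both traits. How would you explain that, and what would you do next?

JTT was derived from comparisons of closely related, largely globular proteins, and it assumes similar amino acid composition and substitution patterns across lineages. Conserved, filtered orthologues suit it reasonably well, although eukaryote-wide divergences bring saturation and compositional differences. Another model could therefore lengthen the deepest branches. However, phylogenetic regression depends on relative shared history, and uniform rescaling leaves the slope and its significance unchanged. To explain this result, model error would have to make nearly independent species look like close relatives. With the topology fixed, switching to LG should cause much smaller changes, and the vertebrates would remain a tight cluster.

The regression itself relies on traits diverging roughly as Brownian motion predicts, an assumption more comfortable within a single radiation than across kingdoms. If intron length and motif usage lost their ancestral signal quickly, it could overcorrect. Here, though, six relatives ranking highest for both traits points to substantial phylogenetic signal, and the planned residual checks, together with an estimate of Pagel's lambda, should expose a serious mismatch.

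The likeliest explanation is that shared ancestry inflated the ordinary regression. It counted six vertebrates as six independent observations, whereas their long introns and high motif usage may largely reflect one ancestral shift. The phylogenetic result should be reported as the main one, with its confidence interval: the data do not establish a general association, although a weaker positive one remains possible. The next steps are to plot the traits by clade, refit without the vertebrates, and see whether contrasts elsewhere in the tree point the same way. The slope will probably flatten without them. Further sampling should favour lineages that independently gained or lost long introns, each paired with a contrasting relative, which will be more informative than refining the substitution model.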